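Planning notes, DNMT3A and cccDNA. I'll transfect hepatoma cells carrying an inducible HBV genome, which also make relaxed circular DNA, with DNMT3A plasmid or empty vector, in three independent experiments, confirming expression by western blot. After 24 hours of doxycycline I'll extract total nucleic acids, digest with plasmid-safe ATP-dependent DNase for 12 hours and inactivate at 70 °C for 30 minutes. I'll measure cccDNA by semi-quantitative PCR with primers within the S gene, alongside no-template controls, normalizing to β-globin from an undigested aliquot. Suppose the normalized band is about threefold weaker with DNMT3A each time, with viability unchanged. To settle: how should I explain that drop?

The drop means less DNase-resistant HBV DNA, which I can't yet attribute to cccDNA. Plasmid-safe DNase degrades linear DNA but largely spares relaxed circular DNA, and S-gene primers amplify both circular forms. In a total extract, relaxed circles usually far outnumber cccDNA, which is especially scarce after only 24 hours, so they probably dominate the band. DNMT3A could therefore weaken it threefold by reducing viral transcription or replication, with cccDNA unchanged. Replicates and β-globin normalization can't distinguish these explanations.

I'll induce for longer, use Hirt extraction followed by T5 exonuclease or exonucleases I and III, and run qPCR with gap-spanning primers and a relaxed-circle-only control. A Southern blot should confirm any cccDNA change.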